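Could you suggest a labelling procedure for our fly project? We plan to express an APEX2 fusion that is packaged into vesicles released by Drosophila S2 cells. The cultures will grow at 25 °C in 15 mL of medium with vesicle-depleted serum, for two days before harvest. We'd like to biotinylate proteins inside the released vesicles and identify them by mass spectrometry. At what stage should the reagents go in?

Start from how little of that culture is your target: a trace of particles in a large volume. Chemistry that works well in cells may yield nothing detectable in material spread so thinly. Dilution is the probable reason, but neighbouring cells and dissolved substances might also use up the reactants.

If that happens here, adding reagents to the flask would give you well-labelled cells and a vesicle protein list consisting largely of background. With HEK293 cultures, vesicles labelled in their medium come out essentially blank despite carrying the fusion. For fly cells this is only a suspicion, so build in a check.

I would pellet before labelling. Spin out cells and debris, ultrafilter the medium to about a tenth of its volume, and precipitate with polymer. Without disturbing the unlysed pellet, apply 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute, and quench. On a streptavidin blot, compare equal protein from this pellet, a pellet without peroxide, and vesicles labelled in the flask. The first should clearly exceed the second before you commit to mass spectrometry, and the third will tell you whether S2 cultures share the problem.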